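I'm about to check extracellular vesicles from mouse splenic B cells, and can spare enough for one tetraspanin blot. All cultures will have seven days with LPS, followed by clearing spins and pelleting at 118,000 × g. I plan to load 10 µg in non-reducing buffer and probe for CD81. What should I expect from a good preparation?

The common worry is that reduction destroys tetraspanin epitopes, but your buffer avoids that.

Relying on a lone marker can also make vesicles seem absent, if they happen to be a kind with little of that protein. In these cells, the risk depends on the stimulus. Seven days in IL-4 alone leaves CD81 and CD63 unreliable on vesicle blots, so those preparations need CD9. CD63 is strong only with LPS plus IL-4.

Your cultures all get LPS, however, and at your harvest time and load that gives strong CD81. Expect a clear band, and keep your antibody. Apply the ordinary acceptance rule: CD81 above processed cell-free medium, and calnexin detectable in cell lysate but not in the vesicles.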